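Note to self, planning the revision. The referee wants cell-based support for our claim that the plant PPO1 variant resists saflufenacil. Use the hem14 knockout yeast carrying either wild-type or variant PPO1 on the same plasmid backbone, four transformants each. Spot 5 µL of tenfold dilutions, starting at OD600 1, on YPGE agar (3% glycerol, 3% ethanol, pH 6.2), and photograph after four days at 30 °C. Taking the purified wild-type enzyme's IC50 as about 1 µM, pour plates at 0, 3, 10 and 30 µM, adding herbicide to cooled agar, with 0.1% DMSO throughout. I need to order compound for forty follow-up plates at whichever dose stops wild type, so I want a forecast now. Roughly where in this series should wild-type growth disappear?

The tempting forecast is that growth fails around 10 µM, where simple inhibition with a 1 µM IC50 would leave about 9% of enzyme activity. That IC50, however, describes purified protein directly exposed to the compound. The plates require enough inhibitor inside living yeast to hold heme synthesis below the growth requirement for four days.

A bypass of the target is unlikely. The hem14 deletion makes heme synthesis depend on the plant enzyme, glycerol and ethanol demand respiration, and yeast extract and peptone should not supply enough heme to substitute. The 0.1% DMSO should be harmless, and addition to cooled, mildly acidic agar gives little reason to expect major breakdown.

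Access to the target is a more serious problem. Saflufenacil is a weak acid with a typical quoted pKa near 4.4, so it is about 98% anionic at pH 6.2. The neutral fraction can enter and become trapped in the more alkaline cytosol, but entry is likely to be slow for this large, polar molecule, and it must compete with export. No efflux mutations are stated, so pumps such as Pdr5, Snq2 and Yor1 are presumably intact. Internal exposure could therefore fall well below the plate concentration.

Even good uptake would not guarantee arrest. With internal and external concentrations equal, the same simple model leaves about 3% activity at 30 µM, which could support growth if the plasmid supplies excess enzyme. The herbicide's potency in plants also owes much to light-driven damage from accumulated protoporphyrin, which should contribute little in a normally dark incubator. Finally, four days allows slowed cells to form visible spots. These considerations all push the stopping dose upward, and the series provides only a thirtyfold margin.

Wild-type growth will most likely disappear nowhere in this series, persisting at 30 µM with at most some weakening of the dilute spots. Confidence is about 80%, since uptake and spare enzyme capacity are unmeasured. Hold the order for forty plates until a small trial with both strains, extending to roughly 1 mM as solubility permits and with matched DMSO, identifies a dose that separates them.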